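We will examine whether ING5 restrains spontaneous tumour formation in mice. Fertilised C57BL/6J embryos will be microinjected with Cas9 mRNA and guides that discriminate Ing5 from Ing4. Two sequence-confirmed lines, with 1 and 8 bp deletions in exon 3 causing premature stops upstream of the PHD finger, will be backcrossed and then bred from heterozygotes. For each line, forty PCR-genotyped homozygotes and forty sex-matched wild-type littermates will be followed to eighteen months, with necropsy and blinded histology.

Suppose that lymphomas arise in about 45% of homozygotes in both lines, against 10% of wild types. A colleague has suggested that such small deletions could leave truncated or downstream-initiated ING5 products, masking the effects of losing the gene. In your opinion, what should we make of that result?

I'm looking at about 18 of 40 mice with lymphoma against 4 of 40, in each of two lines. The wild-type rate is believable for ageing C57BL/6J mice, so what could produce the excess?

The colleague's mechanism is possible. Nonsense-mediated decay can be incomplete, and exon skipping or downstream initiation can rescue some protein. But residual function would ordinarily weaken the phenotype, which matters most when nothing is found. To overturn this result, a fragment would have to cause tumours through an activity of its own, perhaps by occupying acetyltransferase complexes without a PHD finger and excluding ING4. Both deletions could make similar fragments, so their agreement doesn't exclude that. Still, it would require a stable, reasonably abundant product from a transcript likely to be degraded, making reduced ING5 function the much simpler explanation.

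I also ask what else the reagents and handling do. Cas9 and its guides can cut elsewhere, but the guides discriminate against Ing4, and backcrossing removes unlinked mutations or distributes them among both genotypes. A misleading mutation would need to be closely linked to Ing5, promote lymphoma and occur in both lines, which is unlikely. Injection buffer, embryo culture and transfer touched only the founders, generations earlier. Genotyping biopsies, diet, bedding and fixation are shared with the wild-type littermates, and I see no way for them to manufacture this difference.

I would therefore take the result as good evidence that ING5 restrains spontaneous lymphoma in these mice, with disruption raising incidence roughly four- to fivefold by eighteen months. Any masking would mean that complete loss has an effect at least as large. Transcript analysis and blots against both ends of ING5 would be worthwhile before calling the alleles complete nulls, but the conclusion needn't wait for them.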